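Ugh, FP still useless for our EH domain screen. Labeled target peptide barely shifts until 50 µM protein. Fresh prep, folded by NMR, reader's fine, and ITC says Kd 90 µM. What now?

Your FP is behaving as it should for that affinity. With a Kd of 90 µM, only about 10% of the tracer is bound at 10 µM protein and 36% at 50 µM. An EH domain is also small, so binding gives a modest shift. Adding more tracer won't help.

I would make a tighter tracer, aiming for low micromolar or better. It only needs to occupy the same pocket, so check that your unlabeled target peptide displaces it, and confirm hits against the real partner, since their contacts may differ.

- Try other known ligands, optimized flanking residues or a cyclized motif. Acidic flanks help with EHD-family domains. Rank candidates unlabeled by ITC before paying for dyes, then label the tightest one likely to stay soluble.
- Try a peptide with repeated motifs against a dimeric GST fusion, which adds mass and may add avidity.
- Keep the dye linker short, since a freely moving dye hides binding.

First, run one titration to about 500 µM, with calcium present and 50 mM salt, which often strengthens charge-assisted binding. Include free dye to control for viscosity. If the window stays small near saturation, move the dye as well. If unlabeled peptide reverses the signal and Z′ exceeds 0.5, a small screen is feasible, although protein use will be heavy and IC50s will bottom out at tens of micromolar.

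Otherwise, switch to AlphaScreen with biotinylated peptide and tagged protein, where bead avidity rescues weak interactions. For a fragment library, go straight to HSQC screening of pools, which suits this affinity and also confirms the binding site.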